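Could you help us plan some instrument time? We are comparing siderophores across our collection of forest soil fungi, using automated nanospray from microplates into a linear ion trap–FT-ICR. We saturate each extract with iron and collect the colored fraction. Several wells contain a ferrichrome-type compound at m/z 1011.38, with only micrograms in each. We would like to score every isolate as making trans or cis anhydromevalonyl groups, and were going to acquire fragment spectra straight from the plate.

Add an iron-removal step before you book the instrument. Your present plate would yield similar spectra for either geometry, whereas the uncomplexed ligands come apart in distinct ways.

Begin with part of one fraction, since the procedure was developed for milligram amounts. In a glass vial, incubate the aqueous sample with excess 8-hydroxyquinoline for 30 minutes at 60 °C. Extract with chloroform five times, retain the water phase, and clean it up on C18. If recovery is adequate, process the others.

Spray in positive mode and verify that each signal has moved down 52.91 Da. Target only the protonated species, m/z 958.47, leaving metal adducts off the list. Activate it in the linear trap at roughly 35% normalized collision energy, adding higher and lower settings to make sure each call is stable.

Score a well as trans when 828.399 is a major peak, typically over half the height of the tallest. It marks excision of an internal hydroxyornithine with all three acyl groups preserved. Corroborate it with 716.35 (loss of acylhydroxyornithine) and the fainter 759.39 and 629.31 (loss of serine with acyl or with acylhydroxyornithine).

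Score it as cis when little appears besides 846.42, 734.37 and 622.32, which are consecutive anhydromevalonyl losses of 112.052 Da.

Detect the fragments in the ICR cell at around 100,000 resolving power, and have your script calculate differences from the precursor, which withstand calibration drift better. The trans marker is 130.074 Da, while 130.063 Da is a minor acyl-plus-water loss from cis. Should hydroxyornithine loss raise the question of an ester-linked compound, stability at pH 12 for one hour weighs against that.

Record these as MS/MS assignments. The supporting evidence is narrow and the mechanism unknown, and neither mixed cis/trans molecules nor other siderophore families have been tested. Leave intermediate wells unscored until you can run standards.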